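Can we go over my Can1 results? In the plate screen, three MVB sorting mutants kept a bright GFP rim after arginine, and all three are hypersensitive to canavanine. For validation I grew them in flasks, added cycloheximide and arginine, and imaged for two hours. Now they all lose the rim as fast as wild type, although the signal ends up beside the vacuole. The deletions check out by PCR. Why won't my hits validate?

Your hits are probably real, and I suspect the cycloheximide. MVB mutants generally still internalize Can1, but can keep a bright rim by recycling it from the endosome. Cycloheximide can block that return for Fur4, making surface clearance look normal in a sorting mutant, though whether it does so for Can1 needs checking. It also drives Can1 endocytosis and stops new protein replenishing the rim, so it can erase the difference you screened for. The signal beside the vacuole fits the class E compartment expected in these mutants, and canavanine sensitivity independently suggests extra surface Can1.

Split log-phase cultures of wild type and one mutant four ways: no addition, arginine, cycloheximide, and both. Use the screen's medium and arginine concentration, and image at 0, 30, 60 and 120 minutes, plus the screen's endpoint. If the mutant keeps its rim with arginine alone but loses it with both, validate all three without the drug. Measure rim intensity at fixed settings, because autoscaling to a bright endosome can hide it.

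If arginine alone also clears the rim, growth conditions are the next suspect, so repeat in the screening plates at the original density and temperature.

Should you need to stop synthesis, use Tet-off or GAL-driven Can1-GFP. A rim that survives shutoff points to retention or recycling, while one that fades depended on new protein. If it survives, your normal clearance in cycloheximide favors recycling, since slow internalization should show up with the drug too. Rescuing canavanine sensitivity with each wild-type gene would complete the validation.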